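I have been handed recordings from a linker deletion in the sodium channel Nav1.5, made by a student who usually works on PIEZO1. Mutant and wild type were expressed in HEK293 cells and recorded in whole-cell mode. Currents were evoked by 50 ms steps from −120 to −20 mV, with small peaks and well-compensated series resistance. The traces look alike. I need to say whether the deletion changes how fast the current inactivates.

The natural first move is to fit the decays and compare time constants. With poked PIEZO1 that can mislead, probably because the cell relaxes under the probe and channels deactivate, hiding impaired inactivation. Labs disagree on how much, so there I would check even a negative result by pressure clamp. Here, though, the stimulus is voltage, and the amplifier holds it throughout the step. Nothing fades. I will fit both constructs with the same exponential model and report the difference at −20 mV with its confidence interval.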